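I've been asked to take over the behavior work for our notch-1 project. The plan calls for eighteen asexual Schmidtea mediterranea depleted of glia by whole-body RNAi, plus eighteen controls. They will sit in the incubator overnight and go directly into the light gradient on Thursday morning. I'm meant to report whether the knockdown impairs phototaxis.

Straight from a night in the incubator means every worm will be rested. That is when these knockdowns look best, making the dark side within about three minutes and barely trailing controls. Their delays and failures show up after prolonged shaking in the light, which controls take in stride.

So Thursday's run becomes my baseline. Then both groups get 20 minutes at 80 rpm with the LED 28 centimeters above them, followed by another five-minute run. I need a thermometer to rule out warming, a short timed transfer, and some spare worms run twice without stimulation. I'll compare the change in position between groups and leave every straggler in the dataset. The tracks should tell me whether speed or direction suffers.

What will that say about glia? If their loss is responsible, as I think likely, removing them without touching Notch should give a similar defect. I'll propose that next, since notch-1 is expressed in other cells too. For now, I'll arrange staining to confirm depletion and reserve the shaker for Thursday.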